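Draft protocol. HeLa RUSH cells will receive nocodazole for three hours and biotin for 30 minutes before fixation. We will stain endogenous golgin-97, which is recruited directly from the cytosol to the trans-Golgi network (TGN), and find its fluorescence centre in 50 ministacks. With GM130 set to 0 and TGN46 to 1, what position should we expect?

Comments. Reducing a distribution to one number is risky when it contains unlike parts, because each dilutes the others. Total stored lipid in Fabry mouse kidney understates the clearance of responsive forms for that reason. At 30 minutes, RUSH cargo in the TGN can similarly read as trans-Golgi when averaged with cargo at the cis face. Evidence across labs is uneven, so check for this when cargo is what you are locating.

The error needs a second pool within the stack. Golgin-97 does not travel through the ER or cisternae, so biotin sends none of it to the cis face. Expect a position near TGN46, and proceed normally.

1. Select isolated ministacks seen from the side.
2. Subtract background and correct chromatic shift.
3. Report the mean position and its spread.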